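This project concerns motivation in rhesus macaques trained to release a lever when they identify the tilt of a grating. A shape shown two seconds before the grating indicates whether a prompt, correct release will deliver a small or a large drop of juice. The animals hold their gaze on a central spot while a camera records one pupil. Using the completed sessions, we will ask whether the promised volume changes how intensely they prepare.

A quick comparison of late pupil size against a pre-cue baseline could wrongly conclude that juice volume makes no difference. If effort is recruited just before the grating, the sluggish pupil will barely have separated between conditions, even though it is already widening at different speeds.

Our primary outcome will therefore be dilation rate. We will regress cleaned pupil size on time in seconds from 700 ms before to 300 ms after grating onset, stopping at 200 ms if the grating could evoke a light reflex. Least-squares slopes will be obtained for each session's condition averages and compared within each animal, with steeper rises suggesting greater preparation.

This window comes from limited human evidence and may not transfer to macaques. Before separating conditions, we will set its start at the final rise of the pooled trace and check that it ends before the grating's own response appears. We will also verify approximate linearity, repeat the fit with slightly shifted limits, and test whether steeper slopes accompany quicker releases. Mean size will be secondary, and arousal about juice will remain a possible explanation.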